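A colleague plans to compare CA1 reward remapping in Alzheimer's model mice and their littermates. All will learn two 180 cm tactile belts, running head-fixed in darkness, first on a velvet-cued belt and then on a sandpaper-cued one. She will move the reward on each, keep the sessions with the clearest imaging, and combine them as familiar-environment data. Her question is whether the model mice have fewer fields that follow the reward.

The step to change is combining the sessions. In at least one setup of this kind, a first belt yields similar numbers of fields that follow the reward and fields that stay. On a second belt, around half the retained fields follow and very few stay, even after comparable training. If image quality leaves one genotype with more second-belt sessions, that imbalance could create or conceal an apparent disease effect. Laboratories do not all find the same pattern, and it cannot be assumed in this disease model, so she should proceed as follows.

1. Record belt order and accumulated laps for every session, including those later discarded.
2. Collect 100 laps before and 100 after a 90 cm reward move. Score shifts of 0–15 cm as space-referenced, 16–74 cm as intermediate and 75–90 cm as goal-referenced. Report all three per mouse, with the number of cells lacking a field in either block, so that field loss stays visible.
3. Pilot this in a few trained mice of each genotype, on the first belt and then on a new one the following day. If the fractions hardly move, she can work from her own baseline. If they swing toward the goal, she needs the next three steps.
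4. Start half of each genotype on velvet and half on sandpaper.
5. Retest a control group on its first belt to account for another day and another reward move.
6. Test a further group on the second belt after about 700 fixed-reward laps on each, allowing about four days for the second. This reveals whether the bias outlasts newness, although it leaves overall practice unequal.

If the bias fades, she should familiarise all mice before comparing belts. If it lasts, the combined familiar category must go. The plan is approved with its primary analysis changed to compare genotypes within first belts and, separately, within second belts.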